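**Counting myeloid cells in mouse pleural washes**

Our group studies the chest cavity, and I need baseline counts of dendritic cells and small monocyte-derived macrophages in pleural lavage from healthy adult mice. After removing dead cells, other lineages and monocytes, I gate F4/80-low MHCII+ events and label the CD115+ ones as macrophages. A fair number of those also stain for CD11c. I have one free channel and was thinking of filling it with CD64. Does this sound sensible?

Those CD11c+ events inside your CD115+ gate are what catch my eye. In the resting peritoneum, the equivalent cells comprise both monocyte-derived macrophages and apparent conventional dendritic cells. If the pleura is similar, your gate overstates macrophages and loses an equal number of dendritic cells.

Give the free channel to RELMα, since CD64 fails to divide the peritoneal subset and CD206 divides it incompletely. Surface-stain cold, then fix, permeabilize and stain inside the cells. Draw the cutoff from a matched fluorescence-minus-one sample.

For each animal, provisionally score RELMα+ double positives with the CD115+ CD11c− macrophages, and RELMα− double positives with the CD115− CD11c+ dendritic cells. Look at Ly6C in the negative fraction, as cells expressing it probably came from monocytes.

I say provisionally because the support is a small amount of peritoneal chimera work. Run peritoneal washes alongside as a staining reference, and ideally test whether your pleural fractions depend on CCR2 and Flt3L respectively. Until then, also show the totals with all double positives assigned each way.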